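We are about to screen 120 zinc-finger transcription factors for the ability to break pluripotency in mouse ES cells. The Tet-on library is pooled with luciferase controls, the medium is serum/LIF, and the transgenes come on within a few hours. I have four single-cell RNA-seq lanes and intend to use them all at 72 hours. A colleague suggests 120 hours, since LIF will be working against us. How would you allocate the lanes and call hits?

Move the main harvest to about 24 hours after induction. I would spend three lanes there and one near 72 hours for slower factors.

LIF does not stop strong factors from remodeling expression within the first day. Afterward, reduced proliferation and increased death shrink their share of the pool. Even 72 hours can leave only an eighth of that share if they fall behind by a doubling a day. You might still detect nearly every barcode while lacking enough cells to test the strongest factors.

This schedule has little validation across cell backgrounds. Confirm it with separate inductions of known strong and weak factors, reading markers, counts and death at 12, 24, 48 and 72 hours.

To call hits, build about 50 principal components without the library's own genes. Take each cell's distance from the luciferase centroid, subtract the controls' mean distance, and divide by their SD. Require adjusted P < 0.01 in a Mann–Whitney test against controls, then verify that pluripotency genes go down. Show cell counts throughout, and keep first-day hits that later disappear.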